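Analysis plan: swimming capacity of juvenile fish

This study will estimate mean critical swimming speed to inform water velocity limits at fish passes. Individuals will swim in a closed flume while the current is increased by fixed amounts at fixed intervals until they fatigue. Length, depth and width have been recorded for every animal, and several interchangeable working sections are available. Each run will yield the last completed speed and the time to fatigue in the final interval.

Before testing, we will calculate blockage as π × body depth × body width / 4, divided by section area. The primary estimate will use runs near 2% or below. Other runs under 5% will be reported separately, and the remainder excluded.

Meeting the customary 10% limit with tail clearance is insufficient, because confinement near that limit can lower speeds by almost a quarter. Standard solid-blocking correction recovers only about a fifth of that deficit.

Because 5% is precautionary and evidence covers one species, we will check tighter sections against 2% using size-matched fish.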